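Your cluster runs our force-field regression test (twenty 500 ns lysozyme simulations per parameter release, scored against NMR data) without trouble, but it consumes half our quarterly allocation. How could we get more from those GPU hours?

My first move would be to run several replicas per GPU under NVIDIA MPS, assuming you currently run one on each NVIDIA card. Lysozyme is too small to saturate a modern GPU, so sharing often raises total throughput substantially. Benchmark one, two, four and eight concurrent runs for ten minutes each, comparing aggregate ns/day per unit charged.

Next, if you use 2 fs steps, hydrogen mass repartitioning at 4 fs nearly doubles throughput. It preserves equilibrium averages but alters dynamics somewhat, so take care if you score relaxation rates. A rhombic dodecahedron also saves about 29% of a cube's volume. Keep PME, constraints and integration on the GPU, and save coordinates only every 10 to 50 ps. Leave cutoffs and the water model alone, since they are part of what you are testing, and rerun one reference release after changing the protocol.

Then check whether you need all 10 µs. Subsample past releases, say ten runs of 250 ns, and see whether the verdicts hold, which costs no GPU time. If slow side-chain transitions dominate the error, keep the length and cut replicas instead.

If the test ranks releases, spread those hours across proteins, since lysozyme replicas miss variation between proteins, which can exceed the difference between releases. Try two dozen small proteins with three 100 ns runs each, if subsampling supports that length. Pool replicas for NMR scores, track structural metrics for trade-offs, and use a mixed-effects model (release fixed, protein random).

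Finally, stage the test. Run a quarter of the simulations first and launch the rest only when the score is borderline, using thresholds fixed beforehand. Skip releases that change no parameters present in your systems.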